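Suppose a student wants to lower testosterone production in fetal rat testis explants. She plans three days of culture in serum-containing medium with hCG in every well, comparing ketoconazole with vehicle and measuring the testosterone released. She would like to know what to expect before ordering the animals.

**Can she count on a clear fall?**

No. In human fetal testis cultured with serum, ketoconazole lowers testosterone without hCG, while limited evidence suggests that adding hCG can obscure the fall.

**Will that happen in rats?**

It is only a risk. Even the human results vary between labs, so she should test vehicle and ketoconazole with and without hCG, comparing the percentage fall from matched controls in early and late medium.

**Which medium should she then use?**

She should drop hCG if it weakens suppression and unstimulated controls stay productive, and keep it if suppression is at least as clear.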